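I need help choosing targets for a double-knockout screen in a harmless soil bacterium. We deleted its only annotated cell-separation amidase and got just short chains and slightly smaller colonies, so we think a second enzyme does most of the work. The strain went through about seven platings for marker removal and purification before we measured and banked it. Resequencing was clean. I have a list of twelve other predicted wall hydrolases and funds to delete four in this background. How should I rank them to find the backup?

Hold off on ranking, because your case for a backup depends on a phenotype first measured after seven platings. An amidase mutant can start out very sick and become mildly affected in around five passages, while resequencing reveals no suppressor. Your enzyme could normally do most of the separation. The evidence for such recovery is descriptive and limited to one species, so there is no factor with which to correct your data.

First, rebuild the single mutant by a route that lets you examine it promptly, leaving the marker in if necessary. Bank several independent colonies on isolation, including any that are minute or tacky, and count all platings from construction onward. Document growth, texture and morphology at once on solid medium, since broth may not support them.

Next, carry these lines and the parent through at least seven platings, saving intermediates. Compare the first and last stocks in one session after minimal regrowth. Handle samples gently and measure all chain lengths by light microscopy, including clumped material. Look especially for very long chains that later disappear. Judge each trait separately, because one may persist while others recover.

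Then sequence both ends of the series and complement the deletion. These checks address secondary mutations and the gene's responsibility, but cannot establish the starting severity.

Let the comparison decide how you spend the money. If fresh isolates are severely impaired and then improve, report both states with passage numbers and treat the amidase as a major contributor. Your screen would then ask what permits recovery. Expression differences between early and late stocks could suggest candidates, although altered expression is an unproven explanation.

If fresh isolates are as mild as their descendants, redundancy is a reasonable hypothesis, and you can prioritize hydrolases predicted to act at the septum. Inducible depletion would help test for adjustment within the first colony before you commit to all four.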